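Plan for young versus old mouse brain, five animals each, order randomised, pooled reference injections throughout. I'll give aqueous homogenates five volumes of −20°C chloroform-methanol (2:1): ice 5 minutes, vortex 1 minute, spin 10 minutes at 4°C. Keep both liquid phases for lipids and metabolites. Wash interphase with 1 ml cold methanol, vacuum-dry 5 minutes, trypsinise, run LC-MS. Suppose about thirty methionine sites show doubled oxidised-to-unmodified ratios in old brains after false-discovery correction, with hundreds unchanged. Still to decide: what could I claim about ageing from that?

Methionine oxidises during handling as well as in life, so the question is whether preparation could create this age difference. Chloroform and methanol dissolve more oxygen than water does, but ground-state oxygen reacts very slowly with thioethers without light-driven or metal-assisted chemistry. Roughly a quarter of an hour in the cold should contribute little. Digestion and electrospray are likelier sources of background, but they act on both ages in randomised order. A shared background tends to shrink fold changes: true occupancies of 1% and 3%, each raised by one percentage point, would read as 2% and 4%.

A more pointed concern is that old brain carries more iron and peroxidised lipid, which could oxidise proteins after homogenisation. Randomisation would not remove that. To explain the result, however, this chemistry would have to add as much sulfoxide as the entire young baseline at thirty sites while sparing hundreds of others. Oxidation after denaturation or digestion should be fairly broad, and the extraction removes most lipid. Selective oxidation in the initial homogenate remains possible, but is a less likely explanation if handling is prompt and cold.

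The ratios also need to be read for what they measure. Comparing oxidised with unmodified peptide largely cancels changes in protein abundance, but the two forms may ionise differently, so the ratio is not an absolute occupancy. A doubling could still involve only a small fraction of each protein.

The supportable claim is that ageing is associated with roughly doubled relative oxidation at about thirty specific methionines in mouse brain, with no detectable change at most measured sites. The extraction can stay as planned. The data would not distinguish greater oxidant production from slower repair or turnover, or show that these modifications impair function or cause ageing.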